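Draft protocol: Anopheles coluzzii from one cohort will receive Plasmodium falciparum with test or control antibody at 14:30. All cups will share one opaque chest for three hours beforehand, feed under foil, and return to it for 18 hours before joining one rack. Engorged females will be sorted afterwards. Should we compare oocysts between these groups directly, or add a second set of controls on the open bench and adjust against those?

Comments: Mosquito age might be questioned, but a single cohort settles that.

Enclosing animals changes their environment, which can distort a comparison if it happens unequally. Darkness around the meal raises oocyst prevalence and intensity in this species, through an unknown mechanism, even with matched feeding times and meals. Covered controls could thus flatter an uncovered treatment.

Here every cup has the same light history, so there is no difference to adjust for. The direct comparison is right.

1. Feed and house the cups as drafted.
2. Count oocysts in the engorged females of both groups.
3. Calculate efficacy as 100 × (1 − treated/control) for prevalence and intensity, and report the control values alongside.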